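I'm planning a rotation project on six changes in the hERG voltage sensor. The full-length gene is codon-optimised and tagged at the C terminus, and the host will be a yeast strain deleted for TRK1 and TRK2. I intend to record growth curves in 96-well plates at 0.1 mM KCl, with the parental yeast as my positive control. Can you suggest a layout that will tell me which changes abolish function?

Give your first plate to finding the potassium level. At 0.1 mM even normal hERG won't support growth, while the parental yeast will thrive, since it manages on trace contamination. You would wrongly conclude that all six changes kill the channel.

Rescue occurs at 5 and 10 mM KCl and is absent below 2 mM. That comes from a single strain and labs disagree, so let your own cells and medium settle it.

Give normal hERG and empty vector replicate rows, with columns at 0, 0.1, 1, 2, 5, 10, 15, 20, 25, 30, 35 and 100 mM. Use cells pregrown at 100 mM and well washed in pure water, starting at OD450 0.05 in pH 6.0 inducing medium. Read for four to five days at room temperature. The last column should show similar growth.

Take the column where hERG reproducibly leads most and vector stays flat. If a nonconducting mutant with matching expression and surface levels also fails there, run your six beside those three controls. If no column qualifies, check expression and change assays.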